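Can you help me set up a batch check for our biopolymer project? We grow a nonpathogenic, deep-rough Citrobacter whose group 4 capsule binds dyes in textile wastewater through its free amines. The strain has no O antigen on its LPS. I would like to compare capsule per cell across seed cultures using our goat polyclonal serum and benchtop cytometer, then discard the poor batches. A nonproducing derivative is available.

The most important step is to put each sample into dilute formalin before any rinsing. Unanchored capsule can detach from live cells during staining, which could make you discard good batches. The amines that bind your dyes probably also let formaldehyde cross-link the coat, and polyclonal antibodies may still recognize it well.

Collect log-phase cells with one gentle spin. Shake them overnight at room temperature at 2 × 10^7 cells/mL in PBS plus 0.5% formalin. Leave out BSA, Tris and glycine, which use up the fixative. Next day, wash and stain for an hour at 4°C with titrated serum. Rinse in PBS with 1% BSA, apply fluorescent secondary for an hour on ice, rinse, and post-fix on ice for 20 minutes in 4% formalin. Score batches by mean fluorescence above their secondary-only controls.

Your polymer may behave differently from the one this method rests on. Validate it on live and fixed halves of several cultures, with the nonproducer and unrelated serum as negatives. Keep it if specific staining rises and scatter falls, and fix more briefly if staining weakens.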